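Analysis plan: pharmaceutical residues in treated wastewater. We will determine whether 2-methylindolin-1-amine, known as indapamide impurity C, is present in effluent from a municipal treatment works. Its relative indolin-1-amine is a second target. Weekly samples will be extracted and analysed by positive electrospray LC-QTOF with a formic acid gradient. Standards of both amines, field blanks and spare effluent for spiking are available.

Each target will be sought as both [M+H]⁺ and [M+H−2H]⁺, which lies 2.01565 lower. These amines oxidise easily, so extracting only the protonated molecule could make contaminated effluent look clean.

For impurity C, m/z 147.0917 will be the primary trace, with 149.1073 as support that is not required near the detection limit. Evidence for this preference is limited to one compound and instrument, so for indolin-1-amine, 133.0760 and 135.0917 will start with equal standing. Each ion will be extracted separately at ±0.003 Da, adjusted to our mass accuracy.

Fresh standards will be run in full scan at low collision energy. The final choice will be whichever ion gives the best reproducible signal-to-noise ratio in spiked effluent. Response and ion ratio will be checked across concentrations, effluent samples and run order.

Every detection must match the standard's retention time, because each dehydrogenated ion has the same formula as the corresponding protonated aminoindole. Aminoindole standards will be run where obtainable, and peaks eluting separately from the amines will be reported as distinct compounds.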